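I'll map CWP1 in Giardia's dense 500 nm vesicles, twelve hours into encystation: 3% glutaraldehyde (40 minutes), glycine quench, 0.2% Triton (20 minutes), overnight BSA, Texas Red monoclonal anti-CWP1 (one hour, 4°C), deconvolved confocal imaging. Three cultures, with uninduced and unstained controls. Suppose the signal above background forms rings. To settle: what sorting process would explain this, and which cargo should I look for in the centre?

Immunofluorescence shows where an antibody can reach an intact epitope. These vesicles are packed with cyst wall protein, and 3% glutaraldehyde for 40 minutes will crosslink that cargo into a tight mesh. Triton opens membranes and glycine quenches free aldehydes, but neither undoes the crosslinks. An IgG roughly 10–15 nm across, given one hour in the cold, is likely to bind mainly at the surface.

A vesicle uniformly filled with CWP1 could therefore appear as a ring. At 500 nm it is only about twice the lateral resolution, and deconvolution can deepen the central dip. Uninduced and unstained controls address nonspecific staining and autofluorescence, but say nothing about access to the core, and all three cultures would share the artefact.

Real partitioning into a condensed core and a fluid CWP1 shell is possible, but this protocol could give rings with or without it. They would not establish a sorting process or a different central cargo.

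The first protein to look for in the centre is CWP1 itself. Repeat with formaldehyde fixation and longer staining, ideally with a Fab, and use immunogold on thin sections, where cutting exposes the interior. Label across the sectioned core would identify the rings as an access artefact. If the core remains unlabelled while the rim labels well, selective condensation becomes worth pursuing, with CWP3 and the processed CWP2 fragments as candidates.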